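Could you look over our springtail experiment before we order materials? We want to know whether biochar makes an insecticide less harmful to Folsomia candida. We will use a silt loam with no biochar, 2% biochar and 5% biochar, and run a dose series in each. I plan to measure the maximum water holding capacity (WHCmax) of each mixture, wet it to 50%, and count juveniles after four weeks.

A quick reading would credit any EC50 shift to biochar binding the insecticide, when water availability might also have changed. Biochar can alter pore sizes, and materials with different pores have different suctions at the same percentage of WHCmax.

Match the mixtures by suction. Pack each as in your jars, measure dry bulk density and retention in triplicate over pF 0–2.5, and fit a van Genuchten curve, or a bimodal one if needed. Multiply volumetric water content at your chosen suction by water density and divide by dry bulk density. Supply that much water per gram of dry mixture, including existing moisture and dosing solution.

Try pF 1.6 (−40 hPa) first, which in natural soil can mean 65–80% of WHCmax. It gives valid controls with the earthworm Eisenia fetida, though better reproduction than at 60% is unproven. For springtails and biochar, you need to check suitability yourself.

Run untreated jars of each mixture at pF 1.6 and at your planned moisture, watching for waterlogging. If pF 1.6 gives valid, comparable or better controls, use it throughout. Otherwise, check aeration, compaction, pH and contamination before dosing.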